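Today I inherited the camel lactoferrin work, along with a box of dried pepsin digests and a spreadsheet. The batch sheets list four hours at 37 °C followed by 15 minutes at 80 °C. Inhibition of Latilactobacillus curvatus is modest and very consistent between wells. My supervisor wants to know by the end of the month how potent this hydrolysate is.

Every tube was heated, so that consistency tells me nothing about what heating removed. The loss could be around twentyfold, though I have little basis for expecting that exact size here. I cannot lean on lactoferricin's heat tolerance, since other fragments may be doing the work. I will make independent digests, heat half of each, and stop the other halves by easing them to a stable pH 8.0 with 1 M NaOH. With pH and salt matched, a repeated rise of fourfold or more in minimum inhibitory concentration would implicate heating. I will report the unheated potency as the main result.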